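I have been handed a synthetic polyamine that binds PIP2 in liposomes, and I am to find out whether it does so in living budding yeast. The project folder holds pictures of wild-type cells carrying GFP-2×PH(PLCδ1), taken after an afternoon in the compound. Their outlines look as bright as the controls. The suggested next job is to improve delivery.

Before I blame delivery, would a working binder have changed these pictures? Possibly not. The probe grips PIP2 tightly and probably shields it, so labeling can survive hours with an active compound. I need to lower PIP2 partway first.

I'll use galactose-inducible PI3K p110α, which turns PIP2 into PIP3. Its strength is my main decision. The myristoylated form suits imaging, whereas the CAAX form would leave almost nothing to lose. Kinase-dead enzyme will be my control.

I'll grow both strains in raffinose, then give them 2% galactose for five hours, with or without polyamine. If the active enzyme alone doesn't give intermediate labeling, I'll adjust induction. Then I'll score over 100 cells per group in at least three experiments and subtract the treated percentage labeled from the untreated. Sequestration predicts a bigger drop with active enzyme.

I also want evidence without the probe. Soluble p110α is harmless alone, so I'll see whether it makes a tolerated dose inhibit growth.

This approach rests on neomycin alone, and I'll need total PIP2 measurements to exclude depletion.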